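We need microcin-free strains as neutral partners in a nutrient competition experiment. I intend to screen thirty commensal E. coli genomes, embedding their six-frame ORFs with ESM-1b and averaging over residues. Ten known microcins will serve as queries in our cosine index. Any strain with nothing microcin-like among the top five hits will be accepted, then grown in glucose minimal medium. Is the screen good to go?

I would hold it briefly. You are accepting things because they fail to appear on a shortlist, and that shortlist is built from only part of each vector, its direction. When the omitted part helps separate relatives from bystanders, a crowded search can push the relatives out of view.

Here the crowd is tens of thousands of ORFs, and cosine can leave a real microcin off the list for all ten queries. Loss of vector length is probably responsible, though nobody has established that. Your errors would favour accepting producers, and you could later mistake their antagonism for superior nutrient uptake.

An empty cosine list therefore says little about absence. Return to the raw averaged vectors, because the index may store normalized copies, and rank by Manhattan or Euclidean distance. Experience varies among labs, so test your exact pipeline on a whole genome with a known microcin. With self-matches excluded, the other queries should bring it into the top five. A few hundred background ORFs won't do, as they can conceal the problem.

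Once that passes, rescreen the thirty strains and search separately for the peptidase-containing ABC exporter. Set aside any strain with a candidate or that exporter, and label the rest "class II microcin not detected", checking separately for class I microcins and other antagonism before treating them as neutral.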